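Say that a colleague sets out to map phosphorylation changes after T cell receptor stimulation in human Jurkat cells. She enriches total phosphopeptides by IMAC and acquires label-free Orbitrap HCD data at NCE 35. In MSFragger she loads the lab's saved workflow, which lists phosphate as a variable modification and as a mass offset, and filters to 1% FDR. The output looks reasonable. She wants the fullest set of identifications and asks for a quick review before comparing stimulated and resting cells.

Her workflow is a hybrid search, and it would be a sound choice for these samples at NCE 25. At NCE 35, much of the phosphate falls off, and a fully labile search should give about 15% more phosphopeptide spectrum matches. Allowing for both retention and loss sounds as though it could only help, but here it costs matches, for reasons that remain unresolved. She should search again as follows.

First, she should remove phosphate from the variable modifications, which is the change that matters most. With labile mode enabled, she should allow up to three phosphates through offsets of 0, 79.96633, 159.93266 and 239.89899 Da, limited to S, T and Y.

Next, she should turn on delta mass localization and set the fragment remainder to −18.01056 Da, which is the added phosphate minus the departing phosphoric acid. That remainder suits her total phosphopeptide enrichment. It would be omitted for a phosphotyrosine pull-down, as phosphotyrosine does not normally lose phosphoric acid. Diagnostic and peptide remainder ions should be empty. Neutral loss removal should stay on, because ordinary water loss has the same mass as the remainder.

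She should then report mass shifts as variable modifications, validate with Percolator and filter to 1% FDR. A summed offset can identify a peptide with two or three phosphates but cannot place them, so localization needs its own step. PTMProphet in lability mode, without the phosphoric acid neutral loss, is one option.

Finally, her biological question concerns sites, so she should search a few runs with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3. For each, she should count matches, peptides and confidently localized sites, separating singly from multiply phosphorylated peptides. If 0:3 comes first and loses no sites, she should use it for the stimulation comparison. Otherwise, she should use the best hybrid, or the conventional search if it comes out ahead.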